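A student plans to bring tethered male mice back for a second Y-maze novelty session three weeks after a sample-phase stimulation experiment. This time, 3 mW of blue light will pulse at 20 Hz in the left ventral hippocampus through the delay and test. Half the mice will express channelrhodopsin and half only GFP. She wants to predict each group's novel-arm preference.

1. What should she expect?

Even the GFP mice will score around chance, 50%, leaving no deficit to detect in the opsin group. The light is probably responsible, with retesting a less likely cause.

2. Would a larger cohort, sized from her sample-phase controls, help?

No. That baseline assumes a preference these controls will lack, and extra mice cannot create one.

3. What should she do?

She should pilot tethered, opsin-free mice, laser on versus off, with her intended schedule and maze history. She should proceed only if light-on mice clearly beat chance, calculating power from their margin.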